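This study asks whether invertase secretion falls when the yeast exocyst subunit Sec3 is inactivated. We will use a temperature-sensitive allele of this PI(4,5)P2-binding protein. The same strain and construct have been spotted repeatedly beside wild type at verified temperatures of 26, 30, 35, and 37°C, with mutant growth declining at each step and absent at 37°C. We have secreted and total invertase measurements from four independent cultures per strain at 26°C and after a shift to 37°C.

We will treat 26°C as permissive and 37°C as restrictive. Relying on two temperatures can mislead when an allele fails at an untested intermediate temperature but recovers with further heat, possibly through increased PI(4,5)P2. This strain's profile is already known, shows no recovery, and is worst at 37°C, so one restrictive temperature suffices. We will divide secreted by total invertase for each culture, calculate the change on warming, and report the difference in that change between mutant and wild type with a 95% confidence interval.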